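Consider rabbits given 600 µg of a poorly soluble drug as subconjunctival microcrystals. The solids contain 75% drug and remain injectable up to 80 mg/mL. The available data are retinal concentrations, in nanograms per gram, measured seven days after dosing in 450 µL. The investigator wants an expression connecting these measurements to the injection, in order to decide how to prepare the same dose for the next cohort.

A retinal concentration reflects only the drug that escapes competing removal. Let dissolved drug enter the sclera with clearance PA, where P is permeability and A is contact area, and leave through conjunctival blood and lymph with clearance L. The inward fraction is f = PA/(PA + L). If retinal turnover is fast relative to depot depletion, concentration is roughly proportional to fQ(t), where Q(t) is the dissolution rate.

Expecting a bigger bleb to help treats L as fixed. If spreading increases L in proportion to A, f gains nothing, and if L grows faster, f falls. Spreading may also exhaust the crystals sooner, lowering Q at day 7. This model is untested, but would explain why compact depots can deliver severalfold more.

Therefore start at the smallest reproducible volume. Dose D at loading w requires solids D/w, so at maximum concentration c, V = D/(wc) = 600/(0.75 × 80) = 10 µL. Verify the expelled dose and inject posteriorly. Because evidence is sparse and establishes no optimum, compare against 450 µL, altering saline alone.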